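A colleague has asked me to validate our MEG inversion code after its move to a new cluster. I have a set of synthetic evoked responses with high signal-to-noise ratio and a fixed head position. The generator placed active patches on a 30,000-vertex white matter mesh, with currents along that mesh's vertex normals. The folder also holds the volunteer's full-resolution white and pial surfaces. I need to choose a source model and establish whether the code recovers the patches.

The usual first move is to fix the dipoles along the decimated white mesh's normals, and here that is correct.

I would question it for clean recordings from a living brain. Real cortical columns need not meet the white boundary squarely, and vectors joining paired white and pial vertices often fit better. They sit about 25° from the normals, beyond the roughly 15° that MEG can detect, while denser or averaged normals offer only about 10° of change.

These currents, however, were generated along the very normals I would use. There is no mismatch to repair, and switching to white-to-pial directions would introduce one.

I will therefore load the generator's mesh, use its normals and sensor geometry, and compute the lead fields in the ordinary way. After inverting each dataset, I will measure the distance from the recovered peak to the known patch centre and compare the time courses. Running identical inputs on the old installation will show whether the move changed anything. Passing will verify the software, without telling us how currents run in real cortex.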